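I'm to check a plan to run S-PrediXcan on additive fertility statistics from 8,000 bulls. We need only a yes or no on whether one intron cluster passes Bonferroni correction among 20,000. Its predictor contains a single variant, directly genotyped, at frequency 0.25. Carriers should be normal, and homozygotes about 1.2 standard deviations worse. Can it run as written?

Imputation error isn't a concern, since the variant is typed directly.

I would be fitting a line to a step, which wastes signal and can hide a recessive locus. In a discovery scan, that would make me supply recessive statistics despite the dosage weights. But the loss changes a verdict only if it drags the result below the cutoff.

I expect 500 homozygotes, giving a recessive chi-square somewhere around 650. Additive coding keeps about 40%, or 260. With one variant in the predictor, the S-PrediXcan Z matches that variant's z in magnitude, and the cutoff corresponds to a chi-square near 22. Even if relatedness halved the information, either coding would clear it easily. I'll run the additive plan unchanged.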